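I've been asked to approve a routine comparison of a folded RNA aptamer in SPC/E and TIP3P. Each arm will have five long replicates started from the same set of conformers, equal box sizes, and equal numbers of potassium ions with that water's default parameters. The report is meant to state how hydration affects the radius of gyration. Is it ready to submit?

Bias from different starting structures is covered, since both arms use the same conformers.

What stops me is that a default depends on the very thing we're varying. Such a setting becomes an unlisted second variable, and its effects get attributed to the listed one. Our arms will contain different potassium models, so compaction from closer ion binding could go into the report as hydration.

In simple RNA duplexes, the ions paired with SPC/E bind more at the major groove and phosphates, and explain most of the increased inclination. I can only suspect an effect on a folded aptamer, but equal ion numbers don't exclude it.

I'll hold the job until it includes both crossed pairings of water and ions, otherwise built identically. I'll count contact cations out to the first distance minimum, probably near 3.5 Å, and see whether binding and radius track the ion set. The water effect will come from comparing waters with the ion set held fixed.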